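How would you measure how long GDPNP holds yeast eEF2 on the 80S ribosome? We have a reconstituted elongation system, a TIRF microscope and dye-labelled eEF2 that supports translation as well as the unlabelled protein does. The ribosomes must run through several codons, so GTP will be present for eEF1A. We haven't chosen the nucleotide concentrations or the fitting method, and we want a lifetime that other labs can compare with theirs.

Best answer: The label would be most people's first worry, but yours leaves translation intact.

The harder issue is that the jammed enzyme will sit in a bath containing its normal fuel. If the jamming molecule occasionally comes out, whatever enters next decides whether the enzyme finishes or goes on waiting. The dwell then reflects the recipe as much as the protein.

For you, GTP could free eEF2 and another GDPNP could detain it. A GTP-rich recipe would then give a short lifetime and an analog-rich one a long lifetime, and two labs could disagree with neither having measured badly.

Bacterial EF-G stalls become several times longer, and more common, as GDPNP:GTP rises, probably because the nucleotide exchanges while the factor stays bound. For eEF2 that is only a suspicion, so design the measurement to settle it. Try 1:9, 1:2 and 3:1 at one total concentration, say 1 mM, with a GTP-only control. Pilot the richest mixture first, and aim for a bleaching lifetime about ten times its slow dwell. Fit fast and slow exponentials to each condition, sharing neither the slow lifetime nor its fraction. If only the fraction rises, the data fit departure with analog still bound, and one lifetime will serve. If the lifetime rises too, exchange is supported, and you should publish each value with its ratio.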